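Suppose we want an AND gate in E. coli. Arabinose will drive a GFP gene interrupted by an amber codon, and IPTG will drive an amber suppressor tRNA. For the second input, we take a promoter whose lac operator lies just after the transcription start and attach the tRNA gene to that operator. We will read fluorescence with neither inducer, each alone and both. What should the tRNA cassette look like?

It needs one more part. Your operator gets transcribed, and although RNase P trims natural leaders, an operator on a suppressor's 5′ end can abolish its activity. That happens in E. coli to supP under the LldR promoter, where a hammerhead ribozyme brings activity back. Your lac fusion is untested, so borrow that remedy. Don't count on a natural leader instead, since it isn't an established replacement. Leave the operator alone, follow it with a hammerhead whose 5′ arm pairs with the tRNA's first bases, and place the cut immediately before nucleotide one.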